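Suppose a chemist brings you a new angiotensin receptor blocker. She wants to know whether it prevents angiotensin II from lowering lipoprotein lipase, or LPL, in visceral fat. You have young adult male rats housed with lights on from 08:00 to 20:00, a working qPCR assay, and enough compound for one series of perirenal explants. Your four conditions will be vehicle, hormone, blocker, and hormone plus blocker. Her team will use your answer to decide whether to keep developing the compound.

You can only block a response that is there, so your biggest decision is when to take the fat. Most of you would feed the rats and dissect on arriving at work. But fat taken at lights-on can ignore the hormone, even after a night of eating. The likely explanation is a shortage of phospholipase C β4, the signal's relay, which is abundant from mid-light until lights-off. With no suppression to prevent, good and useless blockers look alike.

First, count six hours from lights-on. Here you begin euthanasia at 14:00. Dissect promptly, record each time, and let additional animals follow shortly afterward. Later in the light phase is probably fine, whereas two or three hours after lights-on is untested.

Second, provide chow and water to the end, including during transport. Fasting lowers the relay too.

Third, spread each rat's perirenal fat across all four conditions. Keep inguinal fat out, because its LPL moves in the opposite direction. Hold preincubation constant, and freeze a spare piece at dissection.

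Fourth, treat with 1 µM angiotensin II for a fixed period between 12 and 24 hours, remembering that this is far above blood levels.

Fifth, take LPL Ct minus reference Ct, which is ΔCt. Treated minus vehicle, within each rat, gives ΔΔCt, and fold change is 2^(−ΔΔCt). Do likewise for hormone plus blocker against blocker alone. An effective compound brings that ΔΔCt closer to zero.

Now, this schedule rests on sparse evidence and may not transfer to females or other depots. Before spending her compound, pilot the hormone alone on 08:00 and 14:00 tissue. Compare the ΔΔCt values directly, and use their scatter to set your animal numbers.

Finally, if suppression is missing, check the recorded times, food access, and phospholipase C β4 protein in your frozen piece. Phorbol myristate acetate at 10-100 nM skips that relay and should lower LPL if everything downstream works.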